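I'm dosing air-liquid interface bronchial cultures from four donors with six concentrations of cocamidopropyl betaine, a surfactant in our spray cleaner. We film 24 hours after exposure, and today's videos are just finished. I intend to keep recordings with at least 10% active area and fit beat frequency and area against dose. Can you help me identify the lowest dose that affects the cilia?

A quick fit could score killed cultures as functioning and understate toxicity. Active area can rebound above your 10% at lethal doses, with a plausible frequency from those same pixels.

While you still have the inserts, collect basolateral medium for lactate dehydrogenase, wash, measure resistance and run resazurin. Within each donor, viability equals 100 × (insert − blank)/(vehicle − blank). Where low viability accompanies high leakage or barrier collapse, label the insert cytotoxic and drop it from both fits. Cutoffs remain unproven, so check 50% against histology and fix your choice before fitting.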